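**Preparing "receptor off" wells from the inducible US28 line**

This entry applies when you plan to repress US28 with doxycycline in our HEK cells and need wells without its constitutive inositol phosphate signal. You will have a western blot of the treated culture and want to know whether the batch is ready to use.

1. Assay inositol phosphates in untreated, repressed and receptor-null cells together, with matched handling. The blot cannot clear a batch, because roughly half the raw signal can survive a protein loss of over 90%.
2. Confirm that untreated cells exceed the null, which shows that the assay detects US28.
3. Subtract the null reading, since raw values include background.
4. Accept the repressed batch for this readout only if it matches the null. If it signals well above, it is active even with an empty lane, so use knockout cells.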